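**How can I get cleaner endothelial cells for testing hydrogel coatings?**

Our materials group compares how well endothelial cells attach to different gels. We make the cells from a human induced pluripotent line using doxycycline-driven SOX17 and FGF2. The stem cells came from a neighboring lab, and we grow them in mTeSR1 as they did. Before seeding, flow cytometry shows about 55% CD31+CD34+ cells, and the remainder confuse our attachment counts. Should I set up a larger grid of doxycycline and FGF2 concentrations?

**Best answer**

A dose grid is the usual response, but every well in it would start from the same mTeSR1-grown cells, so it could never reveal a limit set before induction. With at least 500 ng/mL doxycycline and 25 ng/mL FGF2, your doses are already adequate. The larger opportunity is the maintenance medium. Adapting cells to albumin-free E8 can turn a little over half double-positive into roughly nine in ten.

Begin by recovering a vial with Y-27632 overnight, in the familiar medium if you prefer. Divide the culture, leave one part in mTeSR1, and carry the other through several passages in E8. I would allow three, though the minimum is unknown. Finish these passages before you induce or freeze a working bank.

To convert both cultures, replace their medium on day 0 with Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and 500 ng/mL or more of doxycycline. Keep the induction going for at least four to five days. Dissociate on day 2, reseed more sparsely, and include 25–50 ng/mL FGF2 from that point to harvest. Set aside one control without doxycycline and another without FGF2.

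Sample the two cultures together across days 5–8 for CD31/CD34 and VE-cadherin, and pick the best medium and day. Do not trust CD34 or VE-cadherin alone, since partly converted cells can show them without CD31.

Before seeding gels, check that the cells take up acetylated LDL, form tubes and raise ICAM1 after TNF-α. If you need to expand them, use EGM-2 with SB431542, and expect CD34 to decline as they mature.

Keep the mTeSR1 arm until you have your own answer. The E8 benefit rests on one embryonic line, so yours may gain less, and nobody knows whether albumin or another ingredient is responsible.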